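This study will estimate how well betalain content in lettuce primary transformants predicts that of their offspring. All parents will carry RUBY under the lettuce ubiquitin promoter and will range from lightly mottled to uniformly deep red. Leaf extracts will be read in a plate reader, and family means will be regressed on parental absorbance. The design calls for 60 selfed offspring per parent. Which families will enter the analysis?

The natural rule is to include only complete families, but that would remove the reddest parents. Even when vigorous, they yield roughly 0–50 selfed seeds, possibly owing to the expense of pigment production.

At first flowering, we will tag about ten selfed and ten wild-type-pollinated heads on each of several red plants and green controls, then set family sizes from filled seed two to three weeks later. Red parents will keep receiving wild-type pollen meanwhile, with no gain in yield assumed. We will retain mottled parents, include small families, and analyze crossed offspring separately.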